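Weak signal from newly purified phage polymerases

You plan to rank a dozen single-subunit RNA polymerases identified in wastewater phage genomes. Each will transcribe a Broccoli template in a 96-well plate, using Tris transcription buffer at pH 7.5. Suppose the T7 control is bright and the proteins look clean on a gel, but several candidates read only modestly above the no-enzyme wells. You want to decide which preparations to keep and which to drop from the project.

Aptamer fluorescence from some T7 and SP6 relatives peaks near pH 6.5, at around twice to six times the level seen at 7.5. Most of this advantage is lost by pH 7. A plate run solely in T7 buffer understates these enzymes, and so does a titration that ends at neutrality. A bright T7 control shows that the reagents work, but cannot tell you whether the conditions suit the other proteins.

Work through the following before dropping anything.

1. Check the promoters. A poor match can cost as much signal as the wrong pH. Where the source genome contains promoter-like motifs, begin with their consensus plus a few variants.

2. Prepare reactions at pH 6.5 and 7.5 in a buffer that holds each value. Simply acidifying the Tris mix is unsuitable, since Tris has little buffering capacity below 7.

3. Repeat the whole panel under both conditions, keeping T7 as the reference. Transcribing a 240-nucleotide Broccoli aptamer at 37 °C for 4 hours with 10 µM DFHBI-1T is a workable format.

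4. Do not substitute pH 6 for 6.5. An enzyme may retain most of its peak signal at 6 or lose most of it. To see the entire profile, use half-unit intervals from 6 to 9.

5. Score each candidate by its higher reading. If its eventual process has a fixed pH, ranking at that value alone is sufficient.

6. Before production, test the intended template at measured pH 6.5 and 7.5 in one buffer covering both, trying Bis-Tris propane first and adjusting as needed. Compare full-length RNA from equal reaction volumes by denaturing electrophoresis. Bright aptamer wells can coexist with long transcripts that are mostly not intact.

Whether the lower pH changes the order of candidates is not established, so let the repeat plate set the order. Keep all twelve preparations until both readings are in, and make the cut then.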